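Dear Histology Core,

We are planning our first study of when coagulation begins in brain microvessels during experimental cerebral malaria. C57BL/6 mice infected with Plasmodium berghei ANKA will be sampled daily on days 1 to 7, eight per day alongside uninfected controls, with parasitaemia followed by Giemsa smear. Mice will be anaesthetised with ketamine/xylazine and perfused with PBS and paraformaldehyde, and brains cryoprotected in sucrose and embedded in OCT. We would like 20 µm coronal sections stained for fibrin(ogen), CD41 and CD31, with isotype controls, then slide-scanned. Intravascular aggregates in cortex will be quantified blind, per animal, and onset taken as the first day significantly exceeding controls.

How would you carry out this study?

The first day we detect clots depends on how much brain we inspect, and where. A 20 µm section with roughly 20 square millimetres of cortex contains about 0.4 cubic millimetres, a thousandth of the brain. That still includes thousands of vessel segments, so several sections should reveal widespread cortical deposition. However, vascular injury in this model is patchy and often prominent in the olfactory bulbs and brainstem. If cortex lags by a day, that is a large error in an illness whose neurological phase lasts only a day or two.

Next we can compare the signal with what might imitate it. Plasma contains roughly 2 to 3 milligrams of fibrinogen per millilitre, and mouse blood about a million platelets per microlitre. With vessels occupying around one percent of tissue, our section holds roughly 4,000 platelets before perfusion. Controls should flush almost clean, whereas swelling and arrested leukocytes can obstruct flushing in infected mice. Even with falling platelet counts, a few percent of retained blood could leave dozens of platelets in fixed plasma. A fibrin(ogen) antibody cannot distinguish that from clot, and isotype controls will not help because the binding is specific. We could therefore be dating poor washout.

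That error needs obstructed vessels, however, so it should mainly affect the later days. What does the flush do earlier, when vessels are open and clotting may just be starting? It replaces their contents many times over, and a small coagulum that is moving or loosely attached will probably leave with the blood. We could then see nothing until deposits become anchored, and date onset late, perhaps by days. More regions or a better antibody cannot recover what has been washed away, so we need a readout without perfusion.

I would add unperfused infected and uninfected mice each day, halving the brains promptly and immersing them in cold 4% paraformaldehyde for about 24 hours, with equal delays to control for post-mortem clotting. Since all the blood now remains, I would also require discrete aggregates to stain with a fibrin-specific antibody, piloting thresholds on unperfused controls. We can keep to cortex provided we call the result cortical onset, reporting the first coagula in unperfused brains separately from the first deposits that survive flushing.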